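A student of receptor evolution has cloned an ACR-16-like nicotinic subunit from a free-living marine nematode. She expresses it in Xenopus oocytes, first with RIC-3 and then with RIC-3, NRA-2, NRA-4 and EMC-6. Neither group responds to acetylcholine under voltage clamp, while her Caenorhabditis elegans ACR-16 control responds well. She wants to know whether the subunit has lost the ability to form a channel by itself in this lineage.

**1. Do these recordings establish loss of function?**

No. Accessory proteins that each rescue a receptor can suppress its current when combined, so the failed mixture excludes none of them.

**2. What should she inject next?**

She should inject receptor plus RIC-3, alone and with NRA-2, NRA-4 or EMC-6 added separately, and compare currents on the same day. Even the two NRA partners need separate groups.

**3. When should she keep a combination?**

She should keep it only if it outperforms the best single addition. Evidence across species is thin, so she should confirm with fresh oocytes.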